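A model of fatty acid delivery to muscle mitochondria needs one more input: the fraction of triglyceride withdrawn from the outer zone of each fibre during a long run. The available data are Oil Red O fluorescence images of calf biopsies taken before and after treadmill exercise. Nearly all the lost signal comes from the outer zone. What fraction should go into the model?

Such images arise when dye enters lipid and a threshold separates bright pixels from background. A droplet therefore contributes to measured loss only if it was visible beforehand. Oil Red O misses many droplets and may also colour membrane lipids at the edge, so it can shift apparent storage outwards and conceal central use.

Let P and C be the peripheral and central losses, each calculated as the fall in stained area fraction multiplied by region area. The input you need is P / (P + C). When C goes undetected, this ratio approaches one, even if the centre supplied most of the fuel. The model would then place fatty acid release beside the wrong mitochondria.

Obtain P and C afresh from spare sections stained with BODIPY 493/503 for 20 minutes in darkness. Keep paired biopsies on one slide, image within about a day, and use uniform thresholds. BODIPY's own accuracy is not firmly established, so check with electron microscopy if possible. Without new measurements, treat the fraction as unknown and run the model across a wide range.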